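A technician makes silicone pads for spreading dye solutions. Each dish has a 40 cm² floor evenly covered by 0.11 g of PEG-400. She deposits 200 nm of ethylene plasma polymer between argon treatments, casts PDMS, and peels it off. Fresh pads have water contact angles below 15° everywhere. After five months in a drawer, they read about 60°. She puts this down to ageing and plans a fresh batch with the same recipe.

**1. When does this kind of transfer fail?**

It fails when the PEG is deeper than roughly 50 μm, probably because the skin's wrinkles lack support from the floor. Fresh pads then read near 115°.

**2. Does that apply here?**

It does not. Her depth is 10,000 × 0.11/(1.123 × 40), or about 24 μm, within the 20–30 μm target, and the pads originally wetted well.

**3. Is her plan sound?**

Yes. Wetting normally fades over months, probably through siloxane migration. She should repeat the recipe and use the pads sooner.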